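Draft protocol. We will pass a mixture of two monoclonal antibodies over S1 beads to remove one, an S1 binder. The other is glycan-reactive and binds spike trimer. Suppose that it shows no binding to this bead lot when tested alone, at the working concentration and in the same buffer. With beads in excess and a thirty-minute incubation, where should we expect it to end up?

Comments. This relies on a negative result with a large fragment, which can mislead in mapping. An antibody may ignore S1 yet bind its isolated N-terminal domain, possibly because different boundaries change exposure or glycans. That causes an error only when the negative is extended to another construct. Here it is applied to the very beads that were tested, and no epitope is being assigned. Even if the antibody would bind a free domain, it will meet none in this tube. Expect it in the unbound fraction, and proceed as drafted.

1. Equilibrate the beads in the working buffer.
2. Add the mixture and rotate for thirty minutes.
3. Separate the beads and keep the supernatant, which should contain the glycan-reactive antibody.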